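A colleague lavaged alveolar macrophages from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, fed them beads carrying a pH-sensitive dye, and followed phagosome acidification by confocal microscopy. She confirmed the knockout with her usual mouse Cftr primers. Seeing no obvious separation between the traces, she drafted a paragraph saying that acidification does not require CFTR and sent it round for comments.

That paragraph would dismiss CFTR using cells that probably contain it. The nominally intestinal rescue transgene is also expressed in this line's macrophages, reportedly including alveolar ones, and mouse-specific primers overlook it. Whether it supplies working channels is unsettled, so the traces leave her question open. She should repeat the imaging with transgene-free knockouts and their wild-type littermates. She should also set aside some lavaged macrophages to establish deficiency, assaying mouse and human CFTR RNA and probing for protein with an antibody that binds both forms.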